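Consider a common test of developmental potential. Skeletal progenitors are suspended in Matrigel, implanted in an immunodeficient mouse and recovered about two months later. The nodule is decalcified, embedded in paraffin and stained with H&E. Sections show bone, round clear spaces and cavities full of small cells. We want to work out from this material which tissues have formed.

Stain for perilipin and lipid before naming the spaces. The reason follows from how the slide was made.

Paraffin processing extracts lipid, so an adipocyte leaves a hole. A pocket of lingering gel can also look empty. Therefore, visible holes = adipocytes + other spaces, and H&E reliably supplies only the sum. The first term may be zero.

Separating the terms requires features that gel lacks. One is the perilipin coat of a fat droplet, which survives embedding. The other is lipid, which Oil Red O detects in tissue reserved for freezing. Since failed staining also gives a blank, include identically processed fat. Rimmed spaces with supporting lipid staining are adipocytes. Doubly negative spaces are non-adipocytic and probably gel, although that attribution rests on exclusion and limited evidence.

The same logic applies to the cavities, because both inflammation and blood formation produce crowded nuclei. Compare them with native marrow, seeking megakaryocytes, sinusoids and precursors of several lineages, and test fresh grafts for hematopoietic progenitors by flow cytometry. Those findings justify "marrow-like."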